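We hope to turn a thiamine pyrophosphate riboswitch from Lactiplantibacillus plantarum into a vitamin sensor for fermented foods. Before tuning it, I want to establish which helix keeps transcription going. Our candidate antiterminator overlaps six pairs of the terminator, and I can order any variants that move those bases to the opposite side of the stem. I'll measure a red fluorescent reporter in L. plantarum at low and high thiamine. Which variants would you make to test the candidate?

Most people would start by swapping all six pairs and expecting darkness. Yet multiple swaps can spoil termination while preserving complementarity. That happens with the yxjA purine switch in an E. coli reporter, so check for it here without assuming the same limits.

Order cumulative one-, two- and three-pair swaps from each end of the overlap. Compare them with your starting switch at both thiamine levels, adding more only if regulation persists.

Before holding an always-bright variant against the candidate helix, delete the same aptamer region, including the upstream antiterminator strand, from variant and starting switch. Read both against blank and no-terminator controls. Provided the unswapped deletion is dim, a variant brighter beyond replicate spread has a leaky terminator, so swap less or from the other end. If both are equally dim, look for unintended pairing with the deleted stretch and redesign.

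Should termination fail before anything locks off, try changing the upstream antiterminator strand, an unproven alternative that may also disturb the aptamer. Otherwise, accept the smallest always-dim variant as support and begin tuning your sensor.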